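Heating does not clear a cloudy membrane casting solution of 20 wt.% polyphenylsulfone (PPSU) in N-methyl-2-pyrrolidone (NMP) with 10–15 wt.% PEG-PPG-PEG additive. It is two-phase from room temperature to about 200 °C, looking opalescent at the low end of that additive range and very turbid above it. Chilling to about −16 °C and returning to room temperature turns it clear, so chill a cloudy batch before discarding it.

These mixtures demix on heating, and more additive lowers the temperature at which this starts. Chilling possibly creates a metastable solution that is slow to separate again. Alternatively, near 10 wt.%, the haze may be left over from hot preparation and redissolve slowly into a stable solution. Either way, finish all heating first.

This procedure gives a castable solution, though chilling is not known to improve the finished membrane.

1. Dissolve the polymers in NMP at 120 °C for 5 hours, stirring at 800 rpm.
2. Degas at 60 °C for 12 hours, then cool to room temperature. Expect cloudiness.
3. Seal the flask and chill it to about −16 °C. Try overnight as a first estimate.
4. Let it return to 20–25 °C, sealed against condensation and without heating. If haze remains, try a longer chill.
5. Confirm that it is clear, then cast promptly at room temperature. Do not warm it to lower viscosity or remove bubbles.

If you need to store the solution or are changing the recipe, keep one sealed vial at room temperature, chill and return another, and follow turbidity in both for several days. If only the chilled vial clears, cast before any haze returns; if both clear, resting is enough; if neither does, check for water or try about 7 wt.% additive.

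Clearing holds for 20 wt.% Ultrason P3010 with 10–15 wt.% Pluronic F127 in NMP. Check before relying on it with other grades, concentrations or milder chilling. At 25 °C, expect clouding at about 16 wt.% additive with 14 wt.% PPSU, 10 with 20, and 7 with 25. With 20 wt.% PPSU and up to 7 wt.% additive, ordinary hot dissolution and cooling gives a single phase, so skip the chill.

Warming the coagulation bath from 25 to 70 °C lowers water flux at 5–7 wt.% additive. At 10–15 wt.%, it tends to raise flux, by anything from nothing to nearly double, while rejection of 40 kDa polyvinylpyrrolidone drops about 5–10 percentage points. Heat-driven demixing in the bath possibly explains the reversal, but this is not a like-for-like comparison, because viscosity, total polymer content and any chilling also differ.

By default, finish heating, chill the cloudy solution, let it return only to room temperature, and cast promptly.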